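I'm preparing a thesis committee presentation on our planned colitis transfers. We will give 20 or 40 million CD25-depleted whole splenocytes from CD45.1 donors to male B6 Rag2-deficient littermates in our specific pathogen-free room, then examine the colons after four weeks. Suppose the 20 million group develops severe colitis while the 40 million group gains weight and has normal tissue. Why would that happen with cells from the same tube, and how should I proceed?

That is just what these doses do in these mice. Sharing a tube fixes the proportions, but the outcome turns on absolute numbers. Doubling takes the conventional CD4 pool from roughly 3 million to 6 million. At that size it prevents disease, provided that B cells and the CD25−Foxp3+ Tregs missed by depletion are there too. All three are required.

How they protect is unsettled. Protected animals accumulate more Tregs converted from conventional cells, and those might be responsible. Alternatively, T cell competition and restraint by B cells might hold back effector expansion. Your two-dose comparison will reveal the reversal but cannot choose between these accounts, and the dosing decision is the same under both.

Have someone unaware of the groups score the colons on day 28, or sooner for mice reaching humane endpoints. Watch the lower-dose group especially closely, since most would die by four to five weeks.

For subsequent disease experiments, inject 20 million intravenously. When you need twice the T cells, leave out the B cells by transferring 6 million enriched CD4+CD25− cells.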